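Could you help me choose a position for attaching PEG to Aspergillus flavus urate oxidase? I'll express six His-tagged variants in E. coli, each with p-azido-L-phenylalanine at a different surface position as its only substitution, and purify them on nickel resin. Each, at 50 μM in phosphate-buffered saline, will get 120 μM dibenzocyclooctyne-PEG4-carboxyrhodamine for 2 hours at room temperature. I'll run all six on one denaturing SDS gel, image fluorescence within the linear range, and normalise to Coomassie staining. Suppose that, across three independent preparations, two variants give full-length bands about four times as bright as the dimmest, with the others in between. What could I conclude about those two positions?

Dibenzocyclooctyne reacts with an azide without a catalyst, forming a covalent triazole at a rate that depends on the azide's exposure and surroundings. At your concentrations, the reaction takes roughly hours, so a two-hour incubation can separate good sites from poor ones. Fluorescence divided by Coomassie staining then gives relative dye attachment per amount of full-length protein, regardless of expression yield.

Could the dye be attached somewhere other than the azide? Anything merely adsorbed should be stripped off by SDS and run away from the band. Cyclooctynes can also add to free cysteines, but much more slowly than to azides, and all six variants have the same cysteines and tag. A single surface substitution is unlikely to change that background much, and a shared background would shrink the ratio between variants. It is not a credible source of a reproducible fourfold difference.

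You can conclude that those two positions give the most efficient conjugation of the six under these conditions, with about four times as much dye per subunit as the poorest. Better access to the azide or a more favourable local environment is the likely reason. The comparison is relative, so it does not mean that either is fully labelled.

Take both forward with your intended PEG, measure the conjugated fraction by gel shift, and choose the one that best combines yield with retained urate oxidase activity.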